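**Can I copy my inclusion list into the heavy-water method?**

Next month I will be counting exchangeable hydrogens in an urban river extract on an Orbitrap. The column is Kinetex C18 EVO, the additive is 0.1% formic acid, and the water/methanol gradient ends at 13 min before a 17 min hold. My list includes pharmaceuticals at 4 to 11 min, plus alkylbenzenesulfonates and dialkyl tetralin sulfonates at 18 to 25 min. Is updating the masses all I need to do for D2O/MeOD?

Copy the pharmaceutical times with a 0.4 min window, but recheck the sulfonates. With your setup, both families can jump forward by up to about 10 min in D2O/MeOD and pile up as sharper, taller peaks near the gradient's end. Your instrument could be waiting for compounds that have already passed through.

Before committing the extract, put dodecylbenzenesulfonate and a late-eluting neutral through both eluents. Leave scheduling off, keep the long hold, and pull their predicted masses from the complete full-scan record. Do this again for each fresh lot of MeOD.

If the sulfonate runs early, the first thing to try is starting all late windows at 11 min and ending them after the old times, for both MS/MS and peak pairing. That span is unvalidated, so trim or stretch it to suit the standards.

The sulfonates need no mass update in negative mode, because their lone deuterium leaves during ionization. Find them by tracing m/z 297.153, 311.169, 325.184 and 339.200 for the alkylbenzenesulfonates, and begin your search at 13 to 16 min.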